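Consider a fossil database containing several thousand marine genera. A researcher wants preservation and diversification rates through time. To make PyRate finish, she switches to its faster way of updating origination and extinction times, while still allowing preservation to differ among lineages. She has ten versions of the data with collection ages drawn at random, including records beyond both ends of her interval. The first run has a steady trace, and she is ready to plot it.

**1. Why is that steady trace insufficient?**

She has combined Gibbs sampling with Gamma preservation heterogeneity (-mG). On large datasets, such runs can each look converged while giving very different preservation rates. Even a high effective sample size says nothing about regions a chain never reached. How often this happens is unknown.

**2. What should she run instead?**

Above all, she should drop -mG, since Gibbs estimates then nearly match Metropolis-Hastings estimates. She should choose the preservation model with -PPmodeltest, set -pP 1.5 0 and run each replicate for 10 million iterations with 10% burn-in, extending until all effective sample sizes exceed 200.

**3. What must happen before she reports diversification?**

She must compare the replicates' preservation rates in each bin, because pooling hides disagreement. Independent chains on identical ages distinguish nonconvergence from dating effects. She should also confirm that both samplers agree on a subset. She can then export mean times with -ginput, run LiteRate for an initial 200 million iterations and pool converged runs after burn-in, acknowledging that lineage differences in preservation were ignored.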